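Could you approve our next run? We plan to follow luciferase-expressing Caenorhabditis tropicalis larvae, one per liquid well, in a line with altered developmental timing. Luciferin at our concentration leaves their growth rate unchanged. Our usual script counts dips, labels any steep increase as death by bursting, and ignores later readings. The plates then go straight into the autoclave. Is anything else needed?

I wouldn't worry about luciferin slowing development, as your concentration leaves growth unchanged.

I would worry about turning a curve into a diagnosis and then destroying the specimen. Where different physical events can draw the same curve, a wrong label becomes permanent once the evidence is gone. Your script could log a troubled molt as a fatal vulval injury, giving too many immediate deaths and too few molts.

There is a precedent in C. elegans lin-28; lin-46 mutants, where a steep rise replacing a dip can mark failed shedding of the pharyngeal cuticle. Its link to the extra light isn't understood, so I can only suspect it in your species.

Keep the full traces, and stop the first run after any such rises. Before autoclaving, retrieve those worms and some normally dipping ones, labelled by well. Plate-grown worms won't do, because the defect can be specific to liquid. Check heads by DIC for old cuticle attached through the mouth plug, and vulvas for extruded tissue. Let those findings set the script's labels.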